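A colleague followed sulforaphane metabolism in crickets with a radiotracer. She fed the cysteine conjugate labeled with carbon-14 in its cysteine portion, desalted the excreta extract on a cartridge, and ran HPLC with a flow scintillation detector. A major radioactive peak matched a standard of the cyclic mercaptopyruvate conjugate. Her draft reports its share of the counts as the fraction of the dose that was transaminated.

Those counts cannot establish transamination, because carbon-14 says nothing about when nitrogen left. A 4-amino precursor retaining that nitrogen can become her compound during desalting. This is known from just one beetle species, so she should check her crickets directly. She needs LC-MS of fresh extract before and after desalting, looking for an earlier peak, 0.984 Da lighter, that declines as hers grows. She should then feed the [¹³C₃,¹⁵N]cysteine conjugate. A four-dalton gain in that precursor would favor amino-group oxidation. Meanwhile, her draft should say that the counts may include converted precursor.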